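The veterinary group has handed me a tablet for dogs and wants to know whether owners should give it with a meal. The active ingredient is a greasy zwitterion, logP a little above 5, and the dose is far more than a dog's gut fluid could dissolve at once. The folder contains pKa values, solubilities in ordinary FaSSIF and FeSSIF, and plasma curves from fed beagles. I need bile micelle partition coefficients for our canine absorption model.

My first thought was to fit what I have and check it against the beagles. But if fed uptake is permeability-limited, wrong coefficients could match those curves too. The fasted prediction is the vulnerable one. Neither medium contains fatty acid, and oleic acid can cut such a compound's fasted solubility by about half. I could wrongly conclude that meals hardly matter.

I will run each medium with and without oleic acid and cholesterol, adding 0.53 and 0.027 mg/mL to fasted and 6.5 and 0.72 mg/mL to fed. Fasted samples go at pH 6.5. Fed samples need pH 5, 6.5 and 7, because the lipid effect can reverse.

Then I will fit neutral and ionized coefficients twice, once per fasted and fed pair, starting with fasted pH 6.5 and fed pH 5. After checking residuals, I will simulate both feeding states with each set.

These recipes represent human fluid, and support for the effect is slim. I lean towards the supplemented set, but will report both and request fasted dog exposure.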